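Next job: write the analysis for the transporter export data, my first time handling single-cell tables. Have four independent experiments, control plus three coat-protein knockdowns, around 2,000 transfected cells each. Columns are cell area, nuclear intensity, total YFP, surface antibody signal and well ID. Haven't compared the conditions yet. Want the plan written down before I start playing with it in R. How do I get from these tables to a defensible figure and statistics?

I'll treat the experiment as the replicate, so n is four, with surface signal divided by total YFP as my readout. I'll split cells by expression, because a partial coat knockdown may only limit export under heavy cargo load, which pooling can hide.

1. Combine the tables, adding experiment and condition columns from the plate maps.
2. Set gates with conditions hidden. Use area and nuclear intensity to remove debris, doublets and dying cells, drop detector-saturated cells, and record losses per well.
3. Subtract background from both channels using untransfected cells, and set a YFP threshold clear of noise. Keep bright and surface-negative cells.
4. Plot surface signal against YFP. Keep any plateau, which may reflect export capacity, and titrate the antibody to exclude a staining limit.
5. Within each experiment, call the top fifth of control YFP high and halve the rest into low and medium. Apply these boundaries to every condition, aiming for at least 50 to 100 cells per class. Prespecify high as the main comparison.
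6. Take each well's median ratio per class, log2 transform it and average replicate wells, giving 16 values per class.
7. For each class, fit lm(log_ratio ~ condition + experiment), then use emmeans for Dunnett comparisons with control. Normalising controls to one first would erase their variance. Load dependence isn't guaranteed, so test it by fitting the same model to high minus low.
8. Draw a SuperPlot per class, with faint cells behind four summary points per condition, coloured by experiment. Report fold changes, 95% confidence intervals and adjusted p values.

If knockdowns shift YFP or cell area within classes, I'll also compare within narrower matched bins. A mixed model is an alternative for adjusting for these, provided it includes a condition by YFP interaction and random effects for wells and experiment by condition.

Before unblinding, I'll save the gates and script, then check that moderately different gates and class boundaries give the same conclusion.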